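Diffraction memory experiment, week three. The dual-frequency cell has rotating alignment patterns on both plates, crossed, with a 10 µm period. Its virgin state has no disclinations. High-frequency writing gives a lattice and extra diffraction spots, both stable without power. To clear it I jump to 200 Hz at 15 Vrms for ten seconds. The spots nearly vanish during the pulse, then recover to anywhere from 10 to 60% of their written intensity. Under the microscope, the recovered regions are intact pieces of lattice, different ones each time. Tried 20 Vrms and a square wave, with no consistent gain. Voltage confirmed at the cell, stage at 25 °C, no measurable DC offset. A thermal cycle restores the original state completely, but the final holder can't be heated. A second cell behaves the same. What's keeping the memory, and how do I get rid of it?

The likeliest memory is lattice structure that survives the pulse. The field stands the bulk upright and hides the diffraction, but an energy barrier protects remnants that regrow the lattice, and more voltage needn't remove them. Changing locations and a complete thermal reset argue against damage.

Your jump to 200 Hz skips the crossover frequency, where strong director fluctuations can break up the lines. Find where the field's aligning effect reverses at 25 °C, and sweep down through it, allowing for drift in the unheated holder. For a 1.7 kHz crossover, use 5 to 1 kHz at 8 Vrms over tens of seconds. Hold below crossover until vertical and line-free, then switch off. The best speed is uncertain, so watch under the microscope, and go slower or raise the voltage if lines survive.

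Rewrite before each trial and repeat five times. Score the spot intensity five minutes after switch-off, against the virgin background. If recovery persists:

- Hold 15 Vrms for 60 and 600 seconds, at about 1 kHz if comfortably below crossover, to reduce ionic effects.
- Step down to a few volts, and hold wherever islands shrink.
- Compare abrupt switch-off with a 60 second ramp, in case backflow recreates defects.

If none works, try a different gap-to-period ratio that makes the lattice less stable, accepting weaker retention. Alternatively, heat just the cell by passing current between two contacts on one ITO plate, if the holder tolerates it.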